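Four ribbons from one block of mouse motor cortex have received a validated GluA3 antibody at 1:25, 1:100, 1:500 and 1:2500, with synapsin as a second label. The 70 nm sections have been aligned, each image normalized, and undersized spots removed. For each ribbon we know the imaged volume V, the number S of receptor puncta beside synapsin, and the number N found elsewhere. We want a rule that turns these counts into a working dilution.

Most people would maximize F = S/(S + N), expecting fixed background to dominate N in weak stains. With this detection, however, dilution multiplies both counts by roughly the same factor k. Then F becomes kS/(kS + kN), which is unchanged, whereas density becomes kS/V. Over a hundredfold dilution, expect k to be around one half to one eighth. Only density reveals that loss, so choose a dilution preserving S/V, and compare GluA3 antibodies by F. Evidence for the shared factor is slim, so check that your S and N fall proportionally.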